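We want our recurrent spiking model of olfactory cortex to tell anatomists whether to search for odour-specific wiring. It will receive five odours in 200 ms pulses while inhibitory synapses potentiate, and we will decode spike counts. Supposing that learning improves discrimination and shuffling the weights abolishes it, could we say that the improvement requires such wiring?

Your argument rests on one disruption whose side effects go unmeasured. Whenever a component supports several functions, breaking it exaggerates the need for whichever you had in mind. A mutation used to separate the gene regulator YAP from one partner also loosens its hold on another, so the first can appear essential when it isn't.

Besides any odour-specific pattern, your weights give each neuron inhibition suited to its input. Shuffling can spoil that match, probably making activity unstable. You could send the anatomists after wiring that the model never needed.

So the collapse would not establish the requirement. Generate a never-trained network from your initial weight distribution and strengthen its inhibition uniformly to reach the trained excitation/inhibition balance. Keep the odours unchanged and plasticity off. Compare rates, spike irregularity and correlations, adjusting the balance if they differ, then train a fresh decoder. This can restore nearly all of a learning gain, though harder tasks may behave differently. Argue for learned wiring only if the trained model reliably beats this control.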